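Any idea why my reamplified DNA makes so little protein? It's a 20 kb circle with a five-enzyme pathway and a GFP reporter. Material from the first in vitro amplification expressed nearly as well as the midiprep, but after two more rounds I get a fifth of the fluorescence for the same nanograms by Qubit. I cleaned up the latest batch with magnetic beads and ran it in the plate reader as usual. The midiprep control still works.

Most likely, much of that DNA is no longer the complete plasmid. Qubit counts all double-stranded DNA, and repeated amplification can favor the wrong products. In order, I'd suspect:

1. Deletion products have taken over. Shorter molecules replicate faster and can lose GFP or its promoter. Beads won't remove them, so go back to the midiprep.
2. The DNA is tangled, nicked or incompletely replicated, making it a poorer template. Shorten the amplification or use less input, and with an oriC system, add a finishing incubation in fresh mix.
3. The cleanup carried over ethanol, salt or beads, especially if only this batch was bead-purified. Wash twice with 80% ethanol, let it evaporate without overdrying, and elute for 15 minutes at 37 °C.

To tell them apart, run about 100 ng of each round beside the midiprep on 0.6% agarose, both uncut and with a diagnostic digest. Missing or new fragments indicate deletions, while a correct digest with abnormal uncut DNA points to structure. Also express the midiprep with and without the latest batch added, keeping total DNA below saturation. A marked drop suggests an inhibitor.

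If both tests look normal, get whole-plasmid sequencing and inspect the raw reads, since a consensus can hide mixtures. For now, pool several single-round reactions seeded from the midiprep, as you know those express well. If you find deletions and need serial oriC amplification, try 8% (w/v) dextran 200,000 from the first round, as crowding can limit their formation. It may not help outside PURE-coupled reactions, so compare three rounds with and without it on a gel.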